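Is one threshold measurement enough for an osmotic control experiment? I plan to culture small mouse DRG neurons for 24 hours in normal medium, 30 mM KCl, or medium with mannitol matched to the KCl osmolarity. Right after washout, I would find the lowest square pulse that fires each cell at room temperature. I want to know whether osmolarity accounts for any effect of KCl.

No, all three groups could look alike. KCl makes these neurons need more ramp current and spike less to large steps, yet seldom clearly moves step rheobase.

Give each cell 1 s ramps and steps from −60 mV, rising by 10 pA to 1 nA, and count spikes at one to four times step rheobase. Report the fraction firing only to steps. Compare ramp thresholds with those cells set to 1 nA, then without them. Judge whether mannitol mimics KCl from the ramps and large steps.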